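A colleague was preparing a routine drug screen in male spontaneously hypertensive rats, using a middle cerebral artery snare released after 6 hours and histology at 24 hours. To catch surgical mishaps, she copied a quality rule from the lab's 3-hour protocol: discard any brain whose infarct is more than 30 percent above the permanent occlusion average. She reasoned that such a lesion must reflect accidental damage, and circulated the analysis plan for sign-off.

The move from 3 hours to 6 is what matters here. With release at 2 to 4 hours, infarcts in this model sit near the permanent value, which makes that value look like a maximum. Later reflow can itself be damaging, and a typical 6-hour infarct may be about 50 percent larger. Her rule could therefore reject most correctly operated vehicle rats, pull down the control mean and conceal a drug benefit.

She should delete the cutoff and exclude animals only for predefined procedural failures, such as no visible return of flow. Treated rats should be compared with vehicle rats released at 6 hours, with permanent and sham groups alongside. Volume should be calculated as contralateral area minus surviving ipsilateral area, multiplied by thickness and summed over slices. Large lesions accompanied by increased swelling and intact shams would point toward reflow injury.

Because the supporting data are sparse and inconsistent between labs, she should first confirm the excess locally. Some of it may be lingering edema rather than lasting tissue loss.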